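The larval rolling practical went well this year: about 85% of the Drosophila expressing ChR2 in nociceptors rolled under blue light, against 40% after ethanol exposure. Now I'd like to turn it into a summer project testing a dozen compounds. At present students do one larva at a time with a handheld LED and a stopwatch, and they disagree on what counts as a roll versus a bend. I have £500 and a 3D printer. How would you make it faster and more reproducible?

I'd build a box that stimulates and films a dozen larvae at once, then score the videos blind. A Raspberry Pi with a NoIR camera costs about £120, blue LEDs with a driver and heatsinks about £80, and an 850 nm backlight, diffuser and infrared pass filter about £50. The filter keeps the blue flash out of the video.

Print a holder for wells about 20 mm across, each with 1% agarose, one larva and the same thin film of water, since wetness strongly affects rolling. Have the Pi record ten seconds of baseline, five of 470 nm light and ten of recovery. Borrow a power meter to match your handheld LED across all wells, and use fewer wells if you can't. Then adjust the intensity until about 70% of controls roll, so you can see changes in either direction.

Define a roll as a full 360 degree rotation about the long axis, judged by the dorsal tracheae disappearing and returning on the other side. Curling without that is a bend. Check that the tracheae are visible before finalising the camera height, and train students on the same 30 clips until they agree on 90%. BORIS is free and fine for scoring, with percentage rolling as the main outcome and latency second. Automated tracking is only worthwhile for a much bigger screen.

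Use third instars from timed egg lays, reared in darkness on 0.5 mM all-trans-retinal. Spend the first fortnight reproducing your ethanol result, then screen three concentrations per compound, with about 40 larvae each spread over three days. That will catch effects as large as ethanol's. Include vehicle and ethanol daily, randomise well positions, and check a group without retinal for responses to light alone.

If you feed the compounds, add food dye to confirm that the larvae ate them. Measure baseline crawling too, because a sedated larva also fails to roll, and retest any hits on a fresh batch.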